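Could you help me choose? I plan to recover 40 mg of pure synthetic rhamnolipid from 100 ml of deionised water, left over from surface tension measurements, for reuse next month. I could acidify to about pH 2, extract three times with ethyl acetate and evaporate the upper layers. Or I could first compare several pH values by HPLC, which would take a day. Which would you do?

Take stock of what you'd be throwing away, since keeping one fraction loses any target that has ended up in another. Food microbiologists who discard sequencing reads from a related gene, for instance, undercount the species that mostly yield those reads.

Rhamnolipid extraction can suffer similarly. In culture supernatant, excess acid brings out a layer between the liquids, probably protein that traps product. There you would aim for about pH 3 in minimal medium and measure recovery in the solvent.

That loss needs material from a culture to build the layer, and your synthetic compound in deionised water brings none. The acid simply protonates the rhamnolipid so that it prefers ethyl acetate. Take your first option: acidify, extract three times, pool the upper layers and evaporate.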